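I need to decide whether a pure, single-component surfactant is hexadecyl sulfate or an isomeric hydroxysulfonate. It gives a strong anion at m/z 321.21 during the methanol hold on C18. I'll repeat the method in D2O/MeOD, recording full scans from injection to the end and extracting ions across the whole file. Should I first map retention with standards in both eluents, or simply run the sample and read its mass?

Changing eluent for a peak in an isocratic hold can upset its timing. Long-tailed surfactants can appear up to about 10 min earlier in D2O/MeOD, near the gradient's end, for reasons still unknown. That does harm when a timed window misses the peak, or when retention is needed to pair components of a mixture. You have one compound and will examine the entire run, so it may well move without affecting your answer.

Simply run it. Wherever the peak falls, read its main ion. The sulfate loses its only exchangeable hydrogen on ionisation and stays at 321.21. The hydroxysulfonate keeps one deuterium on its hydroxyl and moves to 322.22.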